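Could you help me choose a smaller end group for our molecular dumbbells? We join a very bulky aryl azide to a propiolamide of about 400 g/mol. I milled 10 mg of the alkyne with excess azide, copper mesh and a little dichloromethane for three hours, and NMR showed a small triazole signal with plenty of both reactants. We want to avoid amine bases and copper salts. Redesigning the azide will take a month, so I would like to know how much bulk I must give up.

You may be able to keep all of it. Your run cannot separate a steric limit from too little active copper and too little time. Sodium ascorbate can help even with copper metal, and together with longer milling it may multiply your yield several times.

First confirm the azide's heat and impact stability and remove any sodium azide, which forms explosives with copper or dichloromethane. Rinse the mesh with 1 M HCl, water and acetone, then dry it and cut 5 mm squares.

Charge a 1.5 mL steel jar with five 3 mm balls, 10 mg alkyne, 1.5 equivalents of azide, 5 mg sodium ascorbate and 80 mg mesh. Add 0.23 µL dichloromethane per milligram of solids, counting the mesh. Prepare a control lacking ascorbate.

Mill at 30 Hz and quantify by NMR with an internal standard after 3, 6 and 8 h, going longer if conversion keeps growing. Etched mesh suggests activation, whereas mere breakage does not.

Experience with this recipe covers few compounds, so repeat the result. Shrink the end group only if conversion with ascorbate levels off below what you need, and test replacements under those same conditions.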